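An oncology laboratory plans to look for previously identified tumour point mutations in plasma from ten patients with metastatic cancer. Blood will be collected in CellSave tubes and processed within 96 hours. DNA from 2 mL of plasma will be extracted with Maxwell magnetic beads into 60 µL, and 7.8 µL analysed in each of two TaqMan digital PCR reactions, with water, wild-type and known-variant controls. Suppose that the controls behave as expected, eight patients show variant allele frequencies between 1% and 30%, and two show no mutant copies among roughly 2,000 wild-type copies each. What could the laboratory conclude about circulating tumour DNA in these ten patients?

I picture a short tumour DNA fragment, wrapped around a nucleosome, arriving in the collection tube. Clearance by the body stops, and the EDTA restrains nucleases. For up to four days it sits beside white cells that could burst and dilute it with wild-type DNA, but the CellSave preservative holds them together well over that interval. The two negative samples support this. The reactions use 15.6 of 60 µL, equivalent to about 0.5 mL of plasma, so 2,000 copies means roughly 4,000 recovered copies per mL. That is an ordinary level, with no sign of major leukocyte lysis.

Next my fragment is stripped of protein and meets the beads. Could it be lost while its wild-type counterpart is kept? The beads cannot recognize a single base change. Tumour fragments tend to be somewhat shorter, so size-dependent recovery could shift the fraction modestly, but erasing a 1% variant, about 20 copies here, would require almost complete selective loss. I find that implausible. General losses reduce sensitivity, and the measured wild-type count already reflects them.

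Then comes the pipette, which leaves about three quarters of the eluate behind. For a rare fragment, this is the real chance of being missed. Seeing zero among 2,000 copies gives a 95% upper limit of about three copies, or 0.15%. A variant at 0.05% would be missed roughly a third of the time.

I would conclude that eight of the ten patients have detectable circulating tumour DNA carrying their known mutation, at allele frequencies of 1% to 30%. In the other two, that mutation was not detected and is probably below about 0.15%, if present. This does not establish that they have no circulating tumour DNA or no active disease. Testing the remaining eluate, more plasma or a second tumour mutation would make the search more sensitive.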